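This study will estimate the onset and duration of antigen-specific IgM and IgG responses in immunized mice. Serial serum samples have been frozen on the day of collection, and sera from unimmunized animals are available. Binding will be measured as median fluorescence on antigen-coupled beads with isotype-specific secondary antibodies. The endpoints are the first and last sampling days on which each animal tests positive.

Both endpoints depend on weak signals. Active complement can lower readings approximately two- to tenfold, shortening the apparent response even when positive controls pass. Dilution alone will not be relied on, since it can restore abundant IgG while leaving scarce IgM undetected.

1. The primary analysis will use serum heated once at 56°C for 30 minutes and then diluted 1:20, subject to the check below.
2. Cutoffs will equal the mean plus three standard deviations of about 25 identically treated negatives, calculated separately by isotype, treatment and dilution. Unheated cutoffs could produce false positives in heated samples.
3. Evidence for heating is limited and inconsistent across laboratories. We will therefore first compare heated and unheated early, peak, late and negative sera in twofold steps from 1:20 to 1:160. The condition that best separates weak positives from negatives will be applied to all samples.
4. Heated signals must decline with dilution, and antigen-free beads must remain near background.
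5. Samples below the cutoff will be reported as not detected under these conditions.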